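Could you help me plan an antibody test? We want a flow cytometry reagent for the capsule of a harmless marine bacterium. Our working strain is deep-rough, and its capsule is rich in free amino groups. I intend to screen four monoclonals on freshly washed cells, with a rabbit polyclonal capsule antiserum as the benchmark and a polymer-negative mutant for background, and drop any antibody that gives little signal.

Build the screen around cells fixed before their first wash, or you risk dropping useful antibodies. Deep-rough Shigella sonnei ΔgalU also has an amino-bearing capsule, and polyclonal Phase I antiserum stains it strongly after fixation but only weakly and unreliably alive. That makes early fixation your best opening choice, although the benefit isn't established for your organism or for monoclonals.

Harvest both strains at OD600 0.5, adjust to 2 × 10^7 CFU/mL in 0.5% formalin in PBS, and leave them mixing overnight at room temperature. Then wash and titrate the polyclonal serum, allowing an hour at 4°C. Wash in PBS with 1% BSA, apply fluorescent secondary for an hour on ice, wash, and post-fix in 4% formalin in PBS for 20 minutes on ice. Subtract the secondary-only mean from each reading.

Check that the working strain is bright while the mutant and an unrelated serum give only background. Once that holds, screen the monoclonals on identically fixed cells. Formalin could destroy an individual epitope, so keep the nonbinders in the freezer and take the specific binders forward.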